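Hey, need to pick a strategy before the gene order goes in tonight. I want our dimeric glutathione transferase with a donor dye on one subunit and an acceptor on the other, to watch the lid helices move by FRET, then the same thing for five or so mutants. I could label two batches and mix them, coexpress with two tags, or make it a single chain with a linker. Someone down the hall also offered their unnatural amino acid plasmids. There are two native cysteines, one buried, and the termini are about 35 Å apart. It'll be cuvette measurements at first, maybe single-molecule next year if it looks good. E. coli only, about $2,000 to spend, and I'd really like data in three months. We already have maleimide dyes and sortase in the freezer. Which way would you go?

I'd order a plain homodimer with one lid cysteine per subunit and label it with both maleimides at once. Up to half the dimers will carry a donor and an acceptor, which is enough for cuvette work, and alternating excitation can sort them in single-molecule experiments later. Six or seven genes should fit your budget.

- Replace the exposed native cysteine with serine or alanine, first checking that it isn't catalytic in your GST class. Keep the buried one, and order a control without the lid cysteine to check background labeling.
- Choose an exposed lid position whose distance to its partner is near your dyes' Förster radius, usually 50 to 60 Å. Order a backup position too.
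- Remove glutathione and DTT, then label about 50 µM protein at pH 7.2 for two hours with threefold total dye per cysteine. Start with one part donor to two parts acceptor, so most donors have an acceptor partner.
- Check activity, and run donor-only and acceptor-only samples with each ligand, since GSTs can bind dyes and mimic a FRET change.

Mixing labeled batches gives the same mixture but needs subunit exchange, which can be very slow. Two tags become worthwhile if you want mutations in only one subunit. I'd skip the linker and unnatural amino acids on this timeline, and sortase mainly labels termini.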